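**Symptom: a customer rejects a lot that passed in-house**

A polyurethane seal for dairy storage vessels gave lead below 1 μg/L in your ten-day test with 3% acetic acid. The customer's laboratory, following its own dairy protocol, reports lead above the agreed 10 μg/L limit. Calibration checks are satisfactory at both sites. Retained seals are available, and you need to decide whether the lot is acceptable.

**Likely cause:** The customer probably used 50% ethanol, the usual dairy simulant. Some elastomers give up over a hundred times more lead to it than to acid, so both results could be right. Repeating only the acid test will not resolve the dispute.

**Action:** Ask which liquid they used, then run 3% acetic acid and 50% ethanol side by side on fresh replicate pieces. Allow 2 mL per cm², including cut edges, and incubate in polypropylene for ten days at 40 °C. An overnight soak can miss lead that appears later. Take blanks of both liquids through incubation and preparation to rule out contaminated ethanol, and evaporate the ethanol before ICP-MS.

**Decision:** Hold each element's larger value against its limit. If lead fails in ethanol, the acid pass does not rescue it. Retain both liquids for future formulations, since some release more lead into acid. How closely ethanol mimics milk for these materials is unsettled, so confirm a costly rejection in the dairy product itself.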